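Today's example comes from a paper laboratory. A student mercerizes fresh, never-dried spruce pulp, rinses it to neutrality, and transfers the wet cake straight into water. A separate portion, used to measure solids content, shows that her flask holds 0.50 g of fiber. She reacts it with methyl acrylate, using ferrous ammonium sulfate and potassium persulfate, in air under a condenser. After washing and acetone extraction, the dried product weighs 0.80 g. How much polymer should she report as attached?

A mass gain like this arises when radicals create reactive sites on cellulose and acrylate chains grow from them. Other chains grow free in the liquid, and acetone removes those. What remains on the balance is fiber plus bound polymer.

Now, the reagents have to reach those sites. When mercerized cellulose is dried and then reacted immediately, it may hardly graft at all, probably because its pores have closed. Such fiber should have a day in water before you judge its reactivity. But look at her material. It arrived wet and stayed wet all the way into the flask. Only the portion used for solids content saw an oven beforehand. She has no drying to undo, so she can work up the result in the ordinary way.

First, take the starting dry mass from the wet mass multiplied by the solids fraction. She has done that, and it is 0.50 g.

Second, make sure the loose polymer is gone. The routine is a water wash, 72 hours of Soxhlet extraction with acetone, and drying to constant mass. She should extract once more and confirm that the mass holds.

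Third, calculate percent grafting as 100 times the extracted dry mass minus the starting dry mass, with that difference divided by the starting dry mass. On the board, that is 100 × (0.80 − 0.50) / 0.50, or 60%.

Fourth, compare infrared spectra of the product and the mercerized pulp. The ester band near 1735 cm⁻¹ should have grown. Its mere presence is insufficient, because hemicellulose can absorb there too.

Finally, repeat the preparation to learn how much it varies. If the checks hold, she reports 60% for this run, states her conditions, and notes that the pulp was never dried. She has no reason to redo it with an added soak.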